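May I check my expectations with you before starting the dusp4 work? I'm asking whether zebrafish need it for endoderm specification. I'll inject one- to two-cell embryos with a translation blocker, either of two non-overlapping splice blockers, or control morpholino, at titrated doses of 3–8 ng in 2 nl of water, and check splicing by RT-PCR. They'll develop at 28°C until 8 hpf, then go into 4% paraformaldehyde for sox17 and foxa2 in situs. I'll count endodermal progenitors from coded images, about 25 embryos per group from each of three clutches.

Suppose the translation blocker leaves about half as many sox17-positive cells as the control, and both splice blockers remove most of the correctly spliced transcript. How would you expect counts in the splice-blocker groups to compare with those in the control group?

A translation blocker acts on both maternal and zygotic mRNA, whereas splice blockers only affect newly transcribed pre-mRNA. So my first thought is whether already spliced maternal message could carry the splice morphants through specification. It would have to persist and supply enough phosphatase in the marginal cells. But dusp4 is induced at the margin after zygotic transcription begins, just when endoderm is being specified, and your RT-PCR would count surviving maternal message as correctly spliced. If most of that product is gone around those stages, there isn't a large reserve escaping you.

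All three morpholinos should therefore deplete Dusp4 when it matters. The translation blocker's effect could be off-target, which your splice blockers will test, but its direction makes sense: Dusp4 dampens Erk, and Fgf/Erk signalling opposes endoderm formation.

I'd expect both splice-blocker groups to have clearly fewer sox17-positive cells than controls, roughly half as many, or somewhat more than half if the residual normal transcript softens the effect.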